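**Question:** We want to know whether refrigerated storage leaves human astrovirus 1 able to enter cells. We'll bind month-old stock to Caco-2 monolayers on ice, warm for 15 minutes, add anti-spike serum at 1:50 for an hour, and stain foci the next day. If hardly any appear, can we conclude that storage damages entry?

**Best answer:** You are defining entry as the moment a blocking agent stops working. That moment depends on the agent as well as the process, so it can fall long after the expected uptake time. Here, even fresh virus should still be mostly vulnerable to serum at 15 minutes, and you would blame the refrigerator.

In these cells, astrovirus 1 takes about two hours to reach half-escape from polyclonal serum, although genome release, which physically follows uptake, is half complete in about 43 minutes. Antibody may hinder entry already under way, but that is untested.

First run fresh stock with your exact serum treatment, warming for 0, 30, 60, 120, 180 and 240 minutes. Expect almost no foci at zero. Find when counts reach half those without serum, then compare the entry speed of stored and fresh stocks at that time, dividing each by its own no-serum count. Virus that can no longer enter drops out of that ratio, so also compare the stored stock's no-serum titre with its titre before storage, though a fall could reflect damage at any step of infection.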